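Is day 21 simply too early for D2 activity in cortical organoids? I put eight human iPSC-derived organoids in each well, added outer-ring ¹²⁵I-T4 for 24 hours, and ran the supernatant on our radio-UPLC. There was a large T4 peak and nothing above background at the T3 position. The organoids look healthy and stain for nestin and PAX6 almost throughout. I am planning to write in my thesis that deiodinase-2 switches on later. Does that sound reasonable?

Your result shows only that no detectable T3 accumulated outside the organoids. Precursor-rich tissue can give that result while containing active D2, so test a sonicate before writing that sentence. The binding protein μ-crystallin might trap new T3, though this has not been demonstrated here. Deiodinase-3 might also break it down.

Disrupt washed day-21 organoids by sonication on ice in 0.1 M phosphate with 1 mM EDTA and 0.25 M sucrose. Set aside a protein sample before adding 20 mM dithiothreitol. For a first attempt, use 80 µg protein, 100,000 cpm of freshly purified tracer, and 1.5 nM T4 in 200 µL. Be sure to include 10 nM nonradioactive T3 to divert deiodinase-3 from your product.

After two hours at 37°C, add 400 µL cold methanol to the whole tube. Spin, dilute the supernatant in 20 mM ammonium acetate, and run it beside a tissue-free blank.

Roughly equal gains in labeled T3 and iodide, suppressed by 100 nM T4 but largely spared by 1 mM propylthiouracil, would show that D2 is already present.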